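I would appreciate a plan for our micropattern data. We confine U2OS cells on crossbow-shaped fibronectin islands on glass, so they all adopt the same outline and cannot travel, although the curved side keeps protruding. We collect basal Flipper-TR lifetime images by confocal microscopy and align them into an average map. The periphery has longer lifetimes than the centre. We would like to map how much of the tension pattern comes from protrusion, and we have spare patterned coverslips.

Use the spare coverslips to make a baseline with the same outline and no protrusion. Periphery minus centre would overstate the effect, because even motionless edges on glass carry a high-lifetime band 1–2 µm wide. It seems to come from free membrane entering the optical section and reading about 0.25 ns above the adhered surface. Protrusion itself contributes only around 0.2 ns in migrating cells.

1. Arrest actin with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide.
2. Image with unchanged settings, keeping cells that still fill the pattern.
3. Align and average these cells. The band should remain while the long gradient disappears.
4. Subtract this map from the untreated average.
5. Profile the difference inward from the curved side. Look for a roughly linear fall over about 10 µm, and report its slope in ns/µm.

Treat the correction as approximate, since thin lamellipodia can blend upper and lower membranes beyond the band. Check that nonprotruding edges are nearly flat in the difference map.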